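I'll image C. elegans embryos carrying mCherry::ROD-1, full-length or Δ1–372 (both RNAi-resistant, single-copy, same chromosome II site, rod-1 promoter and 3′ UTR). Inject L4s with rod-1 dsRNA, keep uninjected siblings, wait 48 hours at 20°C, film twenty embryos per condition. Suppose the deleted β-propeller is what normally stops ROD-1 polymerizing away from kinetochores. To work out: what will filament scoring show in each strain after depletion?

Let's take the components in turn, starting with the transgenes. Polymerization depends on concentration, so could the deletion simply give us more protein? We have matched the copy number, insertion site, promoter and 3′ UTR. Stability could still differ, but we would probably need a substantial excess, and truncation more often lowers abundance. Comparing total embryo fluorescence will reveal any large mismatch.

Could mCherry supply the stickiness? It is essentially monomeric and sits on both proteins, so it is an unlikely source of deletion-specific filaments. Injection, temperature and filming are also shared and offer no obvious route to polymerization.

The dsRNA spares both transgenes, but removing endogenous ROD-1 also removes intact propellers that could restrain the mutant in mixed complexes. That works in our favour, and 48 hours should deplete the maternal supply well.

After depletion, we should see ectopic mCherry filaments in most Δ1–372 embryos. Full-length embryos should show diffuse signal and normal mitotic kinetochore localization, with few or no ectopic filaments at matched stages. Uninjected Δ1–372 siblings may show far fewer filaments because they retain endogenous ROD-1.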